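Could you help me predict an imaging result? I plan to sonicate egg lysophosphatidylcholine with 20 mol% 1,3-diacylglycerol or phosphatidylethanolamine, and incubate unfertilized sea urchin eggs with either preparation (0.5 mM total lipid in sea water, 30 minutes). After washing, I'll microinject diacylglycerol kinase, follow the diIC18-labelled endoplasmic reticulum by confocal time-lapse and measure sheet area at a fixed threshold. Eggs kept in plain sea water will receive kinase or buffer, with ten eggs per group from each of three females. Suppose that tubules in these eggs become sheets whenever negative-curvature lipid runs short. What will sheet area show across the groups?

My starting logic is that the kinase removes diacylglycerol and produces sheets, while a negative-curvature lipid that it cannot readily phosphorylate should protect the tubules. Both test lipids fit that role. But I need to ask what the carrier does, and here it is lysophosphatidylcholine, a single-chain detergent with positive curvature.

At 80% of 0.5 mM, I have 400 µM lysolipid, against a critical micelle concentration of roughly a few micromolar. Cells in protein-free medium commonly become leaky at tens of micromolar. The test lipid will tie up some of it, but at one molecule to four I would still expect plenty of available detergent.

Could the eggs soak it up harmlessly? An egg about 100 µm across has roughly 0.2 pmol of plasma membrane lipid. A thousand eggs per millilitre would offer about 0.2 nmol against 400 nmol of lysolipid, so the supply will not run out. Insertion takes seconds to minutes, and I cannot see reacylation keeping pace for half an hour. Washing comes too late. Even a surviving egg would probably have taken up more positive-curvature than negative-curvature lipid, and calcium leaking in from sea water could activate it and fragment its reticulum.

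So I expect the plain sea water groups to behave as intended, with sheet area rising after kinase and staying low after buffer. Both lipid-treated groups will most likely become permeable or lyse before injection, giving no interpretable sheet measurement, and low values in survivors would not demonstrate rescue. I would replace the carrier with ordinary two-chain egg phosphatidylcholine, add carrier-only groups, and check dye exclusion before injecting. If those vesicles deliver enough lipid to the reticulum, either test lipid should then delay or reduce the rise in sheet area.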